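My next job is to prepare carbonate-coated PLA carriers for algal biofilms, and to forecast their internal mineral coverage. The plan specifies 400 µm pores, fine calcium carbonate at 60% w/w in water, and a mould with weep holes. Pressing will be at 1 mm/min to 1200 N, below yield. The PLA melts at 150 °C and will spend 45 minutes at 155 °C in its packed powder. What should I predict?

Anyone would ask whether the carriers will slump above their melting point, but the packed powder supports the struts for that heating time.

I am less comfortable with taking minutes to move a paste that is being wrung out as it goes. The drier such a paste gets, the harder it is to push into anything. My weep holes will be releasing water throughout the stroke, probably leaving most of the carbonate caked outside. As written, then, I predict sparse coverage, though the evidence is too thin for a percentage. The algae would be settling largely on plastic that we had labelled mineral.

I would rather change the plan. Large pores do not make up for a slow plunger, since its speed governs how much slurry gets in at a given force. I will press at 100–200 mm/min without easing off until 1200 N, using a spare to set the stop trigger. On those terms I can forecast around 60% coverage, and check it by thresholding electron micrographs of a sectioned carrier.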